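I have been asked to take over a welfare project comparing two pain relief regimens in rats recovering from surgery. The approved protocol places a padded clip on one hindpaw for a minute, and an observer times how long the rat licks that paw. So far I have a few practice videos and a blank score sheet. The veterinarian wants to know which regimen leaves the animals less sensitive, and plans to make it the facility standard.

What would a rat doing badly look like on this sheet? If it spent the minute shaking its foot, it might barely lick, and I would recommend the worse regimen. That reversal can occur in mice, although the evidence is narrow and I cannot assume it transfers. I will look through the practice videos for stretches where shaking takes over.

My sheet needs onset and offset times for both behaviors, giving me durations and bouts. I also need the camera left running, because a sensitized animal may keep tending its paw long after a comfortable one has lost interest. I will film a baseline after dosing, the pinch, and five further minutes, checking in pilot controls that five is enough for rats.

I am committing now to three outcomes: shaking time under the clip, licking under it, and licking afterward. A regimen that raises the first and third is worse even if the second drops. To credit it with relief, I need less responding, no substitute such as jumping, and normal walking.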